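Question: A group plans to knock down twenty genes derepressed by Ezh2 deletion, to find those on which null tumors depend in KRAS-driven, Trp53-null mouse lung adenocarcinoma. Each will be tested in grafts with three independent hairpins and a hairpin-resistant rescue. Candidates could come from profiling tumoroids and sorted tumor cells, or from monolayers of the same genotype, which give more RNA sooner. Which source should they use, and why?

Model answer: Off-target knockdown is the familiar concern, but independent hairpins and rescue address it.

The real issue is that candidates may be discovered in one environment and tested in another. Identical mutations don't guarantee identical responses. Cells deprived of a repressor activate different genes according to how they are grown, probably because its mark is erased at some loci and preserved at others.

A monolayer list would feature Hox genes, which remain unexpressed in null tumors. The group would spend grafts knocking down absent transcripts, and might conclude that derepressed genes don't matter for growth.

They should use tumoroids and sorted cells, because the targets of Ezh2 loss are system-dependent. Null tumoroids preserve H3K27me3 at Hox and other master-regulator promoters, whereas tissue-lineage genes such as Foxp2 lose it and increase. The group should compare genotypes within each system and select genes upregulated in both, with log fold change above 0.5 and FDR below 0.05. Of these, they should keep genes whose tumoroid H3K27me3 peaks are lost or at least halved, even if that leaves fewer than twenty.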